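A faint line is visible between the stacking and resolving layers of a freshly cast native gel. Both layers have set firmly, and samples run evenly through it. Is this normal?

Yes, that is normal. The two layers differ in acrylamide concentration, so they bend light slightly differently and the boundary shows as a faint line. With both layers firm and samples running evenly through it, you can keep casting and running your gels the same way.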